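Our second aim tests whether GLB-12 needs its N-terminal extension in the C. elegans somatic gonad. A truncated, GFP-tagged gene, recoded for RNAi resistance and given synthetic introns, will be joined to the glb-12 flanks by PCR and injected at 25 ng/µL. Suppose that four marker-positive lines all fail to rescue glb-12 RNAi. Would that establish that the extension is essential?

Reviewer's comment: Two things change in this design, the protein and the gene's internal noncoding DNA. Losing the latter can abolish expression in a tissue, and an absent protein fails to rescue just as a defective one does. Because your recoding removes the native introns, you could blame the truncation for a failure of expression.

The glb-12 flanks cannot drive somatic gonad expression without those introns, which probably hold regulatory elements that synthetic introns don't provide. Restore them by co-injecting three purified PCR products (intron 1, introns 2–3 and intron 4) at 2–6 ng/µL apiece. Give a full-length recoded control the same fragments, and image at least ten animals from several lines of each. Interpret failed rescue only if the control rescues and the truncated protein is visible in the somatic gonad.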